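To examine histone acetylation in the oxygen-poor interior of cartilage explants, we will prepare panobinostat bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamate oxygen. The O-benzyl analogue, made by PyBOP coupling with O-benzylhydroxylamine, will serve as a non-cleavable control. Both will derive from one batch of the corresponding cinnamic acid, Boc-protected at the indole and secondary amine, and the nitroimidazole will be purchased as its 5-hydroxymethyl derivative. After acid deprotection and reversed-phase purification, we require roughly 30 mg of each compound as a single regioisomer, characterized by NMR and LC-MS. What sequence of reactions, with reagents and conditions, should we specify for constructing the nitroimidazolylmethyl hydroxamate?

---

Copying the benzyl route would mean a Mitsunobu reaction with N-hydroxyphthalimide, hydrazinolysis and PyBOP coupling. That fixes the regiochemistry, but exposes an electron-poor, reducible nitroimidazole to hydrazine and then requires a free alkoxyamine that may keep poorly. I cannot say it would fail, but I would not assume it behaves like benzyl.

How much efficiency do you need? The product is about 488 g/mol, so 30 mg is roughly 0.06 mmol, or 12 percent overall from 0.5 mmol of acid. You can afford a modest late alkylation that bypasses that intermediate. Both competing nitrogens are Boc-protected, and hydroxamate anions generally alkylate at the terminal oxygen. The likeliest byproduct is dialkylated, 139 mass units heavier and probably separable. I therefore favor direct alkylation, with moderate confidence in the yield.

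Couple 0.5 mmol of protected acid with O-(tert-butyldimethylsilyl)hydroxylamine (2 equivalents), PyBOP (1.1) and DIPEA (3) in DMF at room temperature. Remove any remaining silyl group with acetic acid-buffered TBAF in THF and isolate the di-Boc hydroxamic acid. Separately, convert the purchased alcohol to its chloride with thionyl chloride (2 equivalents) in dichloromethane, from 0 °C to room temperature, and work it up free of acid.

Deprotonate the hydroxamic acid with sodium hydride (1 equivalent) in THF at 0 °C, add the chloride (0.9 equivalent, to limit dialkylation) in a little DMF once gas evolution ends, and warm to room temperature, following by LC-MS. Isolate the monoalkylated product, deprotect with about 20 percent TFA in dichloromethane containing triisopropylsilane until both Boc groups are gone, and purify by reversed phase. Since mass cannot distinguish regioisomers, confirm O-alkylation by the retained hydroxamate NH and a methylene carbon near 65 ppm.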